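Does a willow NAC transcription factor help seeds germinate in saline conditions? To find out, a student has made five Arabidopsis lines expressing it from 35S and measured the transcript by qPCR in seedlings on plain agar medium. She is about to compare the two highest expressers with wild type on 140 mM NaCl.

A Ct value records the transcript present at harvest, rising about one cycle per halving. Abundance therefore follows 2^−ΔCt, where ΔCt is transgene Ct minus the mean Ct of stable references. Salt may slow transcription or speed decay despite 35S, masking tolerance in her apparent best lines.

She should sample all lines and wild type at 48–72 hours on 0 and 140 mM NaCl, using three independent pools each. Dividing abundances gives retention = 2^−(ΔCt salt − ΔCt control), which reveals whether her construct is affected. She should then choose the lines with the lowest ΔCt on salt.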